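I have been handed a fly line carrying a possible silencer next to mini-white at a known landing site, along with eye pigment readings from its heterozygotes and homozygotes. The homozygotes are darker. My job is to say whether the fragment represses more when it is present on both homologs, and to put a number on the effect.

These readings arise from the reporter's own response to homozygosity, combined with whatever the fragment does. At some sites, mini-white alone goes far beyond doubling, so even my darker homozygotes could be partly silenced. I therefore need the fragment-free reporter at this same site, with all four genotypes matched for age and sex. I will take heterozygote over homozygote pigment for each line, then divide the test ratio by the control ratio. A value clearly above 1 means pairing-sensitive silencing. Without that control, I can only report pigment and leave the question open.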